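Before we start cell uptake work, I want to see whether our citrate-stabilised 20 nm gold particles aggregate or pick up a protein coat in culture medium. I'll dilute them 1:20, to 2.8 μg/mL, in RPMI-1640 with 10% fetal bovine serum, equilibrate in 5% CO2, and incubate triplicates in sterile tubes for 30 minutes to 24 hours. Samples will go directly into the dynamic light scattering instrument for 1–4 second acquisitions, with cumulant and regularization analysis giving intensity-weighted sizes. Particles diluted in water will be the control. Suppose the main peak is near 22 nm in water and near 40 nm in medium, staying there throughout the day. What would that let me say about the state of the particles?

A shift from 22 to 40 nm is plausible for a protein coat, but first you need to know what is scattering the light. Medium with 10% serum contains roughly 4 mg/mL of protein, over a thousand times the mass of your gold. Gold scatters far more strongly per particle than albumin does, but at only 20 nm and 2.8 μg/mL, that advantage is not enough to dominate. Serum proteins, their aggregates, lipoproteins and vesicles will probably scatter as much as the gold or more, and they can produce a peak at tens of nanometres by themselves.

A steady 40 nm peak could therefore be mostly serum. The water control lacks that background, cumulant analysis averages over it, and regularization cannot reliably separate populations so close in size.

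Run complete medium without gold at the same time points and settings, comparing count rates as well as distributions. Raise the gold concentration until its scattering clearly dominates, or gently pellet and resuspend the particles before sizing, bearing in mind that this retains mainly tightly bound protein. Also take absorbance spectra against a medium blank. A plasmon shift of a few nanometres from about 520 nm supports adsorption, while broadening and a red shoulder indicate aggregation.

The particles probably do acquire a coat, and extensive formation of large suspended aggregates would be unlikely with that result. But you could not yet assign 40 nm to the gold, calculate a coat thickness, or exclude small clusters.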